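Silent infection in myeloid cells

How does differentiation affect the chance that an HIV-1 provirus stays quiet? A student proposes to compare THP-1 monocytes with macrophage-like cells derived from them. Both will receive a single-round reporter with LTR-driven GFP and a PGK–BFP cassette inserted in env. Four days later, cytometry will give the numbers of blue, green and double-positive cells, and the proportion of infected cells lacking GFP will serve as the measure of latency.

A cell may lack GFP because the reporter itself makes too little Tat. Much of env falls within the intron separating the tat/rev coding exons, and a cassette there can reduce the spliced messages for both proteins. The effect is known from T cells, although laboratories have obtained differing results. This myeloid experiment uses the same arrangement, so the vector should be examined before its silence is attributed to the host cell.

First, transfect equal amounts of reporter and unmodified parent plasmid into separate wells of a readily transfected line. Harvest RNA at the same time and treat it with DNase. Include controls without reverse transcriptase, since residual plasmid would inflate the gag signal.

Second, run RT-qPCR for gag, spliced tat, spliced rev and combined tat/rev. For each spliced target, calculate ΔCt = Ct(target) − Ct(gag). With amplification efficiencies near 100%, the level relative to the parent is 2^(ΔCt of parent − ΔCt of reporter).

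Third, act on that ratio, which matters more than any later refinement. Values near one support keeping the vector. Values far below one call for moving the cassette downstream of the second coding exons and repeating the assay. Supplying Tat is no shortcut to this decision, because it increases active infection with either placement.

Fourth, titrate the accepted vector in both cell states. In unstimulated CEM-SS T cells, latency falls as inoculum rises, perhaps because cells with several proviruses have more Tat. Monocytes and macrophages need not be equally easy to infect, so equal volumes could produce a difference that merely reflects dose. Count every cell expressing either color as infected, and plot the GFP-positive fraction of those cells against total infection.

Finally, compare the curves where their infection levels overlap. If they remain apart across replicates, conclude that the two cell states differ in reporter latency. If they coincide, attribute any gap seen at equal volumes to infection level.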